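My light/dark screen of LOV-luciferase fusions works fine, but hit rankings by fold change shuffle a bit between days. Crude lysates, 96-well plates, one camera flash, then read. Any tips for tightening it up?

Some shuffling among close hits is normal, but my best bet is noise in the denominator of your fold change. I'd work through these in order:

1. The dimmer state is poorly measured. Subtract empty-vector blanks, exclude wells near background, and dilute lysates into a similar, linear signal range.
2. The delay after the flash varies. AsLOV2 recovers in roughly a minute, so wells read late have already relaxed. Flash and read a few wells at a time with a fixed delay, and hold the temperature constant.
3. The flash is uneven or not saturating. Mount it at a fixed height with a diffuser, and compare one, two and four flashes. If the response keeps growing, use a blue LED array for 10 to 30 seconds.
4. The dark baseline drifts. Work under red light, dark-adapt for at least ten minutes (longer for slow variants), and standardise the time from substrate addition. Blue-emitting luciferases can also activate LOV themselves.

To find the source quickly, run one lysate across a whole plate on two days, leaving some wells covered during the flash. A trend with read order suggests recovery or substrate decay, while a centre-to-edge pattern suggests illumination.

Then include the parent on every plate and rank by mean log fold change relative to it, using three independent cultures. Treat overlapping hits as ties and settle them with purified protein.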